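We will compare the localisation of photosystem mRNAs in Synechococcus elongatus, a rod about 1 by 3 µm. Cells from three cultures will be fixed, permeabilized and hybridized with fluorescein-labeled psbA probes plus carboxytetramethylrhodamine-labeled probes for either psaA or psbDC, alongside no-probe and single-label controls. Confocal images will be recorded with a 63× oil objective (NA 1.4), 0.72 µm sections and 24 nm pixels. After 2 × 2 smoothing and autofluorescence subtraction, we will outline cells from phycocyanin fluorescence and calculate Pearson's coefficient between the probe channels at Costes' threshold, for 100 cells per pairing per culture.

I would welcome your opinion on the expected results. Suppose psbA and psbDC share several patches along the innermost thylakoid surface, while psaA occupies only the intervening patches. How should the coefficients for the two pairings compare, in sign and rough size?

Let's draw the innermost thylakoid surface as a cylinder roughly 0.5 µm across and 2 µm long, with alternating patches a few hundred nanometres apart. What does one pixel see? Although it is 24 nm wide, it gathers light from roughly 250 nm laterally and 720 nm in depth. Neighbouring patches spill into one another, and the near and far sides of the cylinder are superimposed. The blur is about as large as the separation we want to detect.

Now we ask what Pearson's coefficient responds to. It measures whether two channels are bright and dim in the same pixels. Our phycocyanin outline includes the outer thylakoids and cell edges, where both probes are dim, while both are brighter towards the interior. That shared envelope contributes positive correlation, which can cancel or outweigh the remaining alternation. Even transcripts scattered independently over that surface would correlate positively. Residual pigment fluorescence or bleed-through could add to this, but our controls can measure those, whereas they cannot reveal the geometric effect.

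Would Costes' threshold rescue us? It removes some jointly dim pixels but cannot undo blur. It also assumes a positive relationship between channels, so thresholds for segregated signals can be unstable, and the result depends on whether the software retains pixels above either threshold or both.

We should therefore expect psbA with psbDC to be clearly positive, roughly +0.6 to +0.8, and psbA with psaA to be lower but probably near zero or weakly positive, roughly −0.1 to +0.4. True mutual exclusion is unlikely to give a strongly negative value, and a value near zero would not establish independent placement. To distinguish these, we should run simulated alternating and independent patches through the same blur and thresholding, use two-colour psbA probes to establish the positive ceiling, and turn to three-dimensional super-resolution imaging to see the alternation directly.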